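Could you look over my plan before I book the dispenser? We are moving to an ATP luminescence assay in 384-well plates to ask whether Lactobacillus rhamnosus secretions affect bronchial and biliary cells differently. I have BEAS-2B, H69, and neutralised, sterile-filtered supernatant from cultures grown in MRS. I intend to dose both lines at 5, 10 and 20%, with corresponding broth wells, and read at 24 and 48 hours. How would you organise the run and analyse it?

Find out how much plain MRS each line tolerates before you fix any supernatant dose. By MTT, expect around 3% broth to cost BEAS-2B half its signal in a day, while H69 takes around 30%. Even your lowest dose could overwhelm the bronchial cells. Your broth wells would reveal that damage but could not correct it, because a ratio between two badly injured cultures is unreliable.

1. Bring uninoculated MRS to the pH of your supernatant. Seed the pilot in 384-well plates with the medium and density you will use later.

2. For BEAS-2B, add 80 µL of broth to 1,920 µL of medium. Carry 1 mL into 1 mL of medium six times, covering 4% down to 0.0625%. These must be the final concentrations in the wells. Extend H69 towards 40%, and dilute supernatant in the same way.

3. Include untreated cells and cell-free blanks. Convert luminescence to percent viability with 100 × (treated − blank)/(untreated − blank).

4. For each line and time, take the highest broth dose retaining about 90% as your limit. BEAS-2B may need less than 1%, and tolerance is likely to shrink by 48 hours.

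5. Within that limit, divide supernatant viability by broth viability at the same dose. Also plot both against untreated cells. If they coincide, you have no evidence of toxicity from the bacteria.

6. Compare the lines only at doses inside both limits, which means giving H69 the low dilutions too.

If you need more exposure to large secreted molecules, retain them on a 10 kDa filter and dilute them in cell medium, accepting that small metabolites will be lost.

My rough numbers rest on limited MTT evidence. Changing to ATP does not remove broth injury, but the thresholds may shift, so let your pilot set them.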